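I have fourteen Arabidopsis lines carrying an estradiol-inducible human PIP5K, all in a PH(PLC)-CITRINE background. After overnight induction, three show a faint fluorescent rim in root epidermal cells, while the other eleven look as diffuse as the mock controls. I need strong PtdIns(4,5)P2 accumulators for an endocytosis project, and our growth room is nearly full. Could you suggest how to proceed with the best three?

Keep all fourteen for now. In Arabidopsis roots, PH(PLC) can stay cytosolic despite a massive PtdIns(4,5)P2 rise, so your strongest line could be among the eleven. Label induced and mock seedlings of every line and the parent with ³²P-orthophosphate, in triplicate. Separate the lipids by thin-layer chromatography and quantify them by phosphorimaging. Retain lines whose PtdInsP2 share of labeled phospholipid and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response, with parent-like mock levels. For supporting evidence, introduce a red PtdIns4P sensor, PH(FAPP1), and watch for its loss from the plasma membrane.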